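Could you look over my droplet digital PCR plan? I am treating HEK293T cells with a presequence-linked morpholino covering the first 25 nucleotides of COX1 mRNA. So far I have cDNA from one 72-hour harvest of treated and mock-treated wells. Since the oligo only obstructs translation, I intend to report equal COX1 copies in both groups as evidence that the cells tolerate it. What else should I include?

Please drop equal copies as your criterion, because a successful experiment could fail it. In human cell culture, this kind of oligo can deplete COX1 mRNA quickly and substantially without cutting it. Expect fewer COX1 copies while other mitochondrial messages hold steady. That expectation rests on one cell line, and related findings vary between labs, so check it as follows.

1. Titrate from about 2 µM conjugate with an endosomal delivery reagent.
2. Label newly synthesized proteins while emetine suppresses cytosolic translation. Look for reduced COX1 synthesis within three hours. The existing protein takes days to decline.
3. Add harvests at 4, 24 and 48 hours, and judge specificity from these. By 72 hours, untargeted mitochondrial RNAs may dip too.
4. Divide COX1 copies by copies of a nuclear reference transcript, then divide the treated ratio by the mock ratio. Repeat with several mitochondrial references, such as ND1, ND2 and CYTB. Selective depletion appears both ways.
5. Count mitochondrial DNA against a nuclear locus. It should stay constant.
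6. Run a morpholino complementary to a site near nucleotide 200, checking that translation continues. It should preserve the RNA too. A scrambled oligo cannot tell you whether binding alone matters.
7. Measure synthesis and RNA with thiamphenicol, both alone and alongside your blocker, where it may deepen the loss. Depletion with the drug but not the internal oligo supports impaired translation as the cause. However, labs disagree, for unknown reasons, on whether ribosome inhibitors decrease this RNA, increase it or do nothing. A flat drug result would not make yours an artifact.

Keep this work in intact cells, since silencing in isolated mitochondria leaves RNA levels unchanged. If you move to another transcript, repeat the counting and labeling, as its copies may stay level despite effective silencing.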